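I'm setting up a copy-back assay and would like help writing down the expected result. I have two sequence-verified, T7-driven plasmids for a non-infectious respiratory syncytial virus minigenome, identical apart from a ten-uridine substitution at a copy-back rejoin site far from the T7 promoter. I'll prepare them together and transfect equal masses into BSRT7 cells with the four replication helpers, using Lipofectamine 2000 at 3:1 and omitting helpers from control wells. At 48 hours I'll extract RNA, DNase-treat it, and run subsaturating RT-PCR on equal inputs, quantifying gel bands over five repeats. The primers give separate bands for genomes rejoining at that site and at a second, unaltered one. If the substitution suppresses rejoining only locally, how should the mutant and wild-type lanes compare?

Let's draw two bands per lane, one for the altered rejoin site and one for the untouched site. A local effect removes products from the first while leaving the polymerase able to make the second.

Could the mutant simply transfect worse or supply less template? We would need a severalfold deficit to mimic strong suppression. These plasmids are the same size, prepared together and delivered identically, and the change is far from the promoter. A uridine run can cause some T7 slippage or termination, but a large loss is unlikely without a suitable terminator context. More decisively, a template shortage would weaken both bands, so the second site gives us an internal check. Because the PCR is subsaturating, we can compare the ratio of the two bands between lanes.

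So we write down that wild type gives both bands, while the mutant gives a faint or absent altered-site band and a second-site band at roughly wild-type strength. That second band could rise a little if competition is relieved. The altered-to-unaltered ratio should fall consistently across the five repeats, and wells without helpers should show neither band.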